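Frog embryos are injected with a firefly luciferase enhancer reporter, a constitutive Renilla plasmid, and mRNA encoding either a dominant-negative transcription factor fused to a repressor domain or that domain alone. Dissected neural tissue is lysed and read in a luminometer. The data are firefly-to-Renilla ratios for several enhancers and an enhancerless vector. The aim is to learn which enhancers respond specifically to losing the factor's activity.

Write a reporter's normalized signal with the repressor alone as B. The fusion multiplies this by a specific response, S, and by any general effect, G, such as nonspecific activation or increased differentiation. The usual fold change is therefore

F = (B × G × S) / B = G × S.

Showing that F exceeds 1 says little about S, since G alone can be around 2 to 4. Renilla cancels only effects that it shares, and an enhancerless vector at the detection floor cannot reveal G.

We need an active reporter with S = 1. Choose an enhancer from an unrelated neural cell type, with neither enhancer nor cell type specifically controlled by the factor. Assay it in the same backbone with both mRNAs. Its fold change estimates G, giving

S = F(candidate) / F(reference).

Claim specific upregulation only if the candidate rises significantly and S clearly exceeds 1 in two independent experiments.

This derivation assumes a shared G, which is only approximate, and evidence on its size is narrow. Check both by running several references.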